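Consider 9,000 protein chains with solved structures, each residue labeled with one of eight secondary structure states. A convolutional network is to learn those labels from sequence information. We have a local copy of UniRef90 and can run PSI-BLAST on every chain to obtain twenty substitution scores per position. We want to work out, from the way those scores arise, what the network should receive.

Most people would run three rounds, keep the final profile and apply a sigmoid. To see what that loses, follow how a score is made.

At position i, the score for amino acid a is proportional to log(q(i,a)/p(a)), where p is the background frequency and q is estimated from weighted hits and pseudocounts. Schematically,

q = (1 − w) × q_near + w × q_far,

where w is the weight of distant relatives. Round 1 searches with the query itself, so w is small. Later rounds search with the preceding profile, so w tends to grow. Distant relatives can differ in local structure, yet our labels belong to the query alone. This probably explains why accuracy can fall with each extra round.

It follows that we should preserve round 1, supply round 2 beside it, and let the network weigh them. The gain over round 3 alone may be a point or two. Also, 1/(1 + exp(−s)) maps both 5 and 9 above 0.99, so raw scores preserve more distinctions, though that benefit is smaller and less certain.

1. Search whole chains with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, naming the output with `-out_ascii_pssm`. Omitting the last-round flag leaves the saved profile a round behind.
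2. Admit thousands of hits so that q is well estimated. An inclusion E-value of 0.001 is simply conventional.
3. Verify on a few chains that two profiles exist. Upon early convergence, set the second equal to the first.
4. Form x(i) = [raw round 1 log-odds, raw round 2 log-odds, one-hot residue], which contains 40 profile features.
5. Validate the stack against each round, and raw against sigmoid scores, with several seeds and a bootstrap over chains. If many chains have few hits, try appending round 3 on a subset.
6. Test once on chains below 25% identity to all training and validation chains.

This argument is no proof, and findings differ among laboratories, so let step 5 decide for your database and architecture.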